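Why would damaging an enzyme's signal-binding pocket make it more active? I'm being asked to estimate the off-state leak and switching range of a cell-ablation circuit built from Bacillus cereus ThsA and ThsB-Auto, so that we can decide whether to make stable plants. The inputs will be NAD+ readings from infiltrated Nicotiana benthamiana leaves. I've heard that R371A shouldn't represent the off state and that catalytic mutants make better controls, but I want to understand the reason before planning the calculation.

The likely answer is that the SLOG domain, which holds the pocket, also restrains the NADase, and mutations there may release it. Alternatively, the altered pocket may respond to a plant metabolite. Which applies is unsettled, but the outcome is clear. When overexpressed in eds1 leaves, R371A, E403A, K388A and K388E of the MSX D-12 enzyme deplete more NAD+ than wild type without ThsB, and R371A kills in about five days. Using it as "off" would inflate my leak and shrink my range, so I might reject a usable circuit.

Measuring in leaves works under either explanation, whereas purified protein would miss a plant metabolite. My procedure is as follows.

1. I'll give Agrobacterium about 3 hours in 10 mM MES (pH 5.60), 10 mM MgCl2 and 100 μM acetosyringone.
2. On 4- to 5-week-old plants, I'll separately infiltrate wild type, dead N112A, empty vector, the positive control SARM1-TIR and any proposed pocket control at OD600 0.80, including p19 at 0.05.
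3. At 0.40 per partner, I'll add wild type with ThsB-Auto ("on"), wild type with ThsB-Auto E85Q ("off") and N112A with ThsB-Auto ("no NADase").
4. After 40 hours, I'll freeze and grind three 6-mm discs, add 300 μl cold lysis buffer, spin for 5 minutes at 5000 rpm and 4°C, dilute 1:3 and read NAD+.
5. I'll record death on days 5 to 6 and complete at least three runs.

A pocket mutant that outconsumes unstimulated wild type is disqualified. Any other must accumulate and fail to respond to ThsB-Auto before I call it signal-blind.

I expect mild depletion without death when the circuit is off, and sharp depletion with death when it is on. For the stable-plant decision, I'll use NAD+ from the step 3 pairings, reporting leak as 1 − (off ÷ no NADase) and range as (off − on) ÷ no NADase.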